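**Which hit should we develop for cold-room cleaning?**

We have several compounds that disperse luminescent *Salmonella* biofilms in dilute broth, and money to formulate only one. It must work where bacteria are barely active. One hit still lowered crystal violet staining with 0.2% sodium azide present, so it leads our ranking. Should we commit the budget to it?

**Best answer:** Established biofilms can stay active at preservative azide doses, so your favorite may still need responsive cells. Expect silencing to take about 6% (w/v) for 2 hours. Evidence is slim, so titrate 0.5–10%, reading luminescence every 15 minutes. Pretreat at the lowest dose that holds background without stripping biomass, then retest each hit against vehicle with azide maintained or removed. Demote hits that work only after removal. Confirm the winner in the cold, since chemical arrest may differ from dormancy. Azide can kill, so weigh it in a fume hood and keep it from acid.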